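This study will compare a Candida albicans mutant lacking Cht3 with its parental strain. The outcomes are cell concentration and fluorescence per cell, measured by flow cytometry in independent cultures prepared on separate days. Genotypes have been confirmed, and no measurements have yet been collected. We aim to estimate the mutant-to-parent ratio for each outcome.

Treating events as cells requires separated cells. We will therefore avoid YPD broth, where mutant clustering at 30°C and 37°C would depress counts and exaggerate fluorescence. Both strains will grow at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) for 24 hours, then 14 hours after restreaking, before direct harvest and washing in PBS. Normal separation under these conditions has only qualitative support, so we will first compare cell bodies per particle across several hundred particles per strain. Should clusters persist, single-cell microscopy will replace cytometry.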